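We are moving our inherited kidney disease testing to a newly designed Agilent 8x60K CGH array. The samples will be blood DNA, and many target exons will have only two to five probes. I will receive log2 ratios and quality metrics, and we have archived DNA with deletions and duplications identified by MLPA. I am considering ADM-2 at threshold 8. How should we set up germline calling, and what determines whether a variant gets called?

Each probe compares patient and reference fluorescence, and ADM-2 scores runs of the resulting log2 ratios. The score is roughly proportional to |mean log2 ratio| × √(probe count) / noise. At equal noise, 100 probes averaging 0.2 therefore outscore three averaging −1.

On one custom design and patient group, raising the threshold from 6 to 8 is known to cost about half the true calls, chiefly short ones, while long, shallow artifacts can survive. The fraction includes unvalidated database matches, though confirmed variants are also lost. Expect the problem on your design and check its size.

The scoring explains how short variants lose out. Poor hybridizations may also supply the artifacts, and unreliable duplicated regions may account for many losses. Those contributions are unsettled, and they do not alter this plan.

1. Aim for a derivative log ratio spread of at most 0.2. At 0.3 or higher, rerun with fresh or repurified DNA. These limits are serviceable, though not proven best.
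2. Call at 6 and disable Fuzzy Zero, which also drops true calls.
3. Require at least two probes and an absolute mean log2 ratio above 0.3. At least a third of the probes, or two out of three in three-probe calls, must exceed +0.5 for gains or fall below −0.8 for losses.
4. Have two trained readers inspect all profiles, including rejected and uncalled regions, and rate candidates likely, possible or unlikely.
5. Confirm reportable findings independently, since false calls can survive review.

Before launch, analyse typical-quality arrays carrying about ten of your MLPA-confirmed variants of two to five probes. Try both thresholds, with and without the filter. This reveals what each setting misses, though not the cause. If the filter rejects confirmed variants, use it only to order your review. Adopt 8 if it recovers every variant that 6 does, and otherwise launch at 6.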